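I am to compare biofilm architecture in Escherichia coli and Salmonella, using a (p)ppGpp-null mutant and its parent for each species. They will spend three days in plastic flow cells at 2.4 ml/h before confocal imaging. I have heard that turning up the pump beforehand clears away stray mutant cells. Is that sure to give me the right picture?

Is it workable? Yes, and faster flow reportedly clears these cells. Is it more accurate? Nobody has established that. In at least some strains of both species, the mutants leave only residual aggregates after a routine flush, often with dead or filamentous cells, while the parents build structured biofilms. If those aggregates are loose, counting them flatters the mutant. If they are fragile biofilm, stripping them overstates its defect.

So I need both views. I'll mark fields in all four strains and take a brief time-lapse and a z-stack at 2.4 ml/h. Then I'll give every channel the same flush, well above growth flow but leaving both parents' structures intact, note the ml/h and duration, and revisit the fields.

Drifting cells I'll call unattached. Stationary clumps that disappear I'll call easily dislodged, since they could have been settled or weakly bound. Only residue that holds its place justifies the words "partial defect".

If neither species' mutant-to-parent biomass ratio shifts much, I'll drop the flush. If either falls, my figure will show both species before and after.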